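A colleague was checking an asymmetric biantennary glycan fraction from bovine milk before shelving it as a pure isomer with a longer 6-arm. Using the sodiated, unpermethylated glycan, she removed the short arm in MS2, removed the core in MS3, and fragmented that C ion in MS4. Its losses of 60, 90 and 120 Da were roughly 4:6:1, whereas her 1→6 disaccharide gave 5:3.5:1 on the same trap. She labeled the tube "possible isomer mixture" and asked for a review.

These three losses arise when the ring of the reducing mannose breaks, and their proportions reflect both its linkage and the cleavage that produced the ion. When that last cleavage takes the 3-arm off a 3,6-branched residue, even a pure 1→6 isomer gives about 4:6:1. Comparison with a disaccharide would then raise a false alarm.

Her short arm, however, was already gone after MS2, and the core came off last. The correct reference for that order is the ordinary 5:3.5:1 pattern that she used. Dividing the 90 Da loss by the 60 Da loss should give about 0.5–0.9 for a pure 1→6 linkage. Her value of 1.5 is well above that range, yet far from the fivefold dominance over both other losses expected of pure 1→3.

The label should stay, because the route does not explain the excess. She can proceed to separate the fraction on porous graphitic carbon. If the unreduced glycan gives two peaks, she should collect each, leave them for six hours at room temperature and reinject. Anomers of a single isomer will each regenerate the same pair.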